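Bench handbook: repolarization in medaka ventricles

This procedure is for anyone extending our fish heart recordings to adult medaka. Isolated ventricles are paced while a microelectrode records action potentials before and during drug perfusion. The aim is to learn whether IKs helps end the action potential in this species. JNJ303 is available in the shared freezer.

Calling JNJ303 prolongation "IKs" could misname the current. In adult zebrafish, 10 µM lengthens action potentials while barely blocking expressed zebrafish Kv7.1/KCNE1. Check for this in medaka.

1. Apply 10 µM E4031 for 30 minutes to suppress IKr, then rebaseline.
2. Add 100 µM chromanol 293B, which blocks zebrafish IKs. Run each drug alone for comparison.
3. Compare percentage APD80 prolongation at matching times. Growth under E4031 is suggestive, not proof.
4. Measure APD80 minus APD25 to detect late delay.
5. Voltage clamp expressed medaka channels to verify block.

Credit IKs only when growth, late delay and block agree.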